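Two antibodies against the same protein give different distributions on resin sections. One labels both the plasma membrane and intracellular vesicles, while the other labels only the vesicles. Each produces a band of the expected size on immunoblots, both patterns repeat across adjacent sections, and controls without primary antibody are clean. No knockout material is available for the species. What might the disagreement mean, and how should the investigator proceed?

Most likely the antibodies see different forms of the protein, with one epitope masked, modified or removed at the plasma membrane. Alternatively, the membrane signal is cross-reactivity. Neither control excludes this, because blots test denatured protein and omitting the primary only tests detection.

- Compare the epitopes against known isoforms, cleavage sites and modifications.
- Titrate both antibodies and try antigen retrieval on adjacent sections. Membrane labeling that emerges with the second antibody supports masking.
- Express the tagged protein in cells lacking it, and embed them identically alongside untransfected cells. Labeling of untransfected cells reveals cross-reactivity.
- Seek independent evidence with a third antibody against another epitope, surface biotinylation or knockdown.

Peptide blocking cannot settle this, since it also blocks cross-reactive binding. Meanwhile, report the vesicular pool as supported and the membrane pool as provisional.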